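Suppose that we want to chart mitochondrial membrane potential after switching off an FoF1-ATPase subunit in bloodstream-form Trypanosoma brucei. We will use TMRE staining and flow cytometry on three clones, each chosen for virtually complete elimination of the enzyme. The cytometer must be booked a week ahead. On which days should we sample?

This plan follows an enzyme through a downstream effect, and such effects can stay at full strength while their source dwindles. A membrane protein, similarly, can resist cold detergent even when its attachment to lipid rafts is much weakened. In trypanosomes, partial ATPase depletion can leave TMRE staining normal, which is why such lines are challenged with the ATP-import blocker carboxyatractyloside.

That concealment requires enough surviving enzyme to do the work. These clones will have virtually none. Near-complete loss collapses the potential within about two days and then kills the cells, so ordinary staining will register it.

Book the cytometer for the day of the switch and for 24 and 48 hours afterwards, adding 36 hours if possible. Include unswitched cells and an uncoupler-treated control each time, and compare the fluorescence of live cells.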